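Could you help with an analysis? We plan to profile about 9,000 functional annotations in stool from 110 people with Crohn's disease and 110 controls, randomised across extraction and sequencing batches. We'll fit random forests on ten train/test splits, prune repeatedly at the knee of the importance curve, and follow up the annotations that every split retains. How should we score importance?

Batch confounding is the usual fear, but your randomisation deals with that. I would think harder about requiring a candidate to qualify ten times out of ten. Under such a rule, one slip is final, so a ranking that wobbles can eliminate nearly everything. Prediction needn't suffer, because correlated candidates substitute for one another.

Your splits could therefore each classify patients well using different annotations, leaving you little to follow up despite a real disease signal.

The importance metric can decide whether anything survives. Averaged Gini importance can give more reproducible selections than SHAP at similar accuracy, so start there. In each training set, fit 20 forests with their own seeds and validation subsets, average the normalised Gini vectors, and keep the annotations above the knee. Results from other labs are mixed, so run SHAP on identical splits and compare how often each annotation is selected.

Refit on the survivors for up to five rounds, saving every list. Begin with the round that has the best median AUC, but look at earlier ones if its list is tiny, since easily separated groups let pruning discard informative annotations at no cost in accuracy.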